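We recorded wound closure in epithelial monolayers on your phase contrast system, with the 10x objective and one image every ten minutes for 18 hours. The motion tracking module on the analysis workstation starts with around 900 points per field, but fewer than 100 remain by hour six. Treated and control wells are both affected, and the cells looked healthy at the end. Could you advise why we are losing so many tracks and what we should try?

The likeliest cause is that the cells change appearance too much in ten minutes. Phase halos and organelles shift, so the tracker drops points, and if it only detects them in the first frame, they are never replaced. Losing just 6% per frame would explain your numbers.

Plot the surviving points against time and overlay them on the movie.

- A steady decline across the sheet suggests changing texture. Redetect points every frame or two, if the module allows it.
- Sudden drops suggest focus, lighting or stage shifts. Register the stack and exclude bad frames. Next time, use autofocus and let the plate warm on the stage for 30 to 60 minutes.
- Losses mainly among fast cells at the wound edge suggest that the search range is too small. Set it to about twice the largest step.

For your existing movies, I would use particle image velocimetry in PIVlab or Fiji, which compares consecutive frames and needs no lasting tracks. Start with windows about 40 µm wide and 50% overlap. If you only need closure rate, measure wound area over time. Avoid comparing treatments using the surviving tracks, as they probably favour slower cells.

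For individual cell paths, repeat with a live nuclear label, image every three to five minutes and use TrackMate.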